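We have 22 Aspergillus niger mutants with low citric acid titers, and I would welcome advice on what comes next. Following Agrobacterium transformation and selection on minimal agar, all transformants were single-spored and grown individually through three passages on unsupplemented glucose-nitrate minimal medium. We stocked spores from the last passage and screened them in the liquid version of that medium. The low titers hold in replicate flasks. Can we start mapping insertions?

Going straight to mapping can mislead when the only evidence of nutritional independence is the original selection plate. Bacteria and untransformed hyphae may feed auxotrophs there, and a production screen then concentrates them. Your strains, however, were purified and repeatedly grew alone on the same unsupplemented medium used for screening, so they have already passed the relevant test. Go ahead and map. Recover the insertion flanks, check insertion number, compare titers per unit of biomass as usual, and confirm promising genes by complementation or independent deletion.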